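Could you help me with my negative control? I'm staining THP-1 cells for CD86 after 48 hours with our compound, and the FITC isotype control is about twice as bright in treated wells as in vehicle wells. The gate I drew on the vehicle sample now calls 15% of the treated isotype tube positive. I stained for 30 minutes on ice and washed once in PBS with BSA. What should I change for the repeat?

The main change is to give each treatment its own negative controls and gate, because your compound has raised the background. My best bet is increased autofluorescence, either from larger, more granular THP-1 cells or from the compound itself. Increased Fc receptor binding and dying cells are the other likely contributors.

1. Add unstained cells for both vehicle and compound, which is the quickest way to find the cause. If the unstained treated cells show the same increase, it is autofluorescence or compound fluorescence. If only the isotype tube rises, it is antibody binding. A shift in unstained cells after just a few minutes with compound points to the compound itself.
2. Block Fc receptors for 10 to 15 minutes with a human Fc block or 10% human serum, and leave it in during staining. THP-1 cells express CD32 and CD64, and BSA won't block them.
3. Include a viability dye in a channel well away from your antibody, and gate on live singlets. Dead cells are both sticky and autofluorescent. If viability is below about 80%, add a lower dose.
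4. Keep the 30 minutes on ice, but wash twice, with about 2 mL per tube, or three times with 200 µL per well. Titrate the CD86 antibody and match the isotype to it in µg/mL.
5. Set each gate so that about 1% of that condition's isotype sample is positive. For your main readout, use the CD86 median minus the matching isotype median, since CD86 often shifts as a whole population.

If the unstained cells account for the increase, blocking and washing won't fix it. Switch to CD86 conjugated to APC, where cellular autofluorescence is much lower, after checking that treated cells are quiet in that channel. A well given interferon gamma at about 20 ng/mL makes a useful positive control.

You can also reanalyse the current run with matched isotype subtraction for a provisional idea of whether CD86 really rose.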